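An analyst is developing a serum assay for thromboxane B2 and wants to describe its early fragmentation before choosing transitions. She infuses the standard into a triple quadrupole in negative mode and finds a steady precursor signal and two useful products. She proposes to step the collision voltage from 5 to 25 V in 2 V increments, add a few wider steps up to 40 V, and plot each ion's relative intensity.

Run the ramp as proposed, keeping the closely spaced low settings. Such points can be wasted on a Q Exactive HF, where mediator spectra often stay constant below a normalized collision energy of about 18. This analyst, however, is setting a collision voltage on a triple quadrupole, and that boundary does not carry over. Each step changes the energy of the ions entering the cell, so the low points help locate the onset of fragmentation. She should average replicate readings, plot the whole measured range, and choose each transition's voltage at its strongest signal.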